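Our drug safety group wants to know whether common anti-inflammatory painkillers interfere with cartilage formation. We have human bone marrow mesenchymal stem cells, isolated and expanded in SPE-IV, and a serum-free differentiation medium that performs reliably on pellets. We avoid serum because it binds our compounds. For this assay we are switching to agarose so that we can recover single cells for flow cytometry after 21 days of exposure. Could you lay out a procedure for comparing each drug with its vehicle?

Put 5% SPE-IV into every well, including vehicle wells, for the whole exposure. With pellet medium alone, serum-free-expanded marrow cells can die in agarose within about ten days. You could mistake that for drug toxicity or be left with no usable baseline. The supplement keeps cells viable while letting them differentiate.

1. Make the assay medium from high-glucose DMEM, 5% SPE-IV, 1% insulin-transferrin-selenium, 1% penicillin/streptomycin, 1 mM sodium pyruvate, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 10 ng/mL TGF-β3 and 50 ng/mL BMP-2. The protective component has not been identified, so albumin-containing ITS+ is not a proven alternative.

2. Suspend first-passage cells at 9 million per mL in 2% low-melting agarose, and place 100 µL disks in 24-well plates.

3. Run a drug-free pilot with and without SPE-IV, and examine intact disks by live/dead staining near day 10. Only one laboratory's staining supports the benefit, and its size is uncertain. Use your marrow cells in gels, because pellets and chondrocytes stay healthy either way. If you ever change expansion media, titrate around 5% and recheck both survival and differentiation.

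4. In the main run, renew the supplemented medium, with drug or vehicle, daily for three days and then every two to four days. Reserve intact disks from each treatment for viability staining.

5. On day 21, incubate each assay disk for an hour at 37°C in 500 µL of agarase at 100 U/mL. Label with a fixable viability dye, stain surface integrin α10, then fix, permeabilize and stain procollagen IIB, the cartilage-specific isoform.

6. Within each donor, compare the IIB-positive percentage of live cells between drug and vehicle. Scoring α10 alone would miss converted cells, as would scoring matrix while collagen is still intracellular.

Around half the recovered cells may be dead even with vehicle, possibly because of the recovery procedure. Assess drug toxicity in the reserved intact disks.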